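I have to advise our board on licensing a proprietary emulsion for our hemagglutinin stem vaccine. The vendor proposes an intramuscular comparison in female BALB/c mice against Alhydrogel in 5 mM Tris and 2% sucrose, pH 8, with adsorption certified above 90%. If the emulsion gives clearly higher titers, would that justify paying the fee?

That win would be over a handicapped control. In these mice, stem protein on alum raises less antibody and protects less well without NaCl, even with over 90% bound. One hunch is that salt clumps the particles usefully, and another is that it just fixes the tonicity.

Ask for an alum arm with 140 mM NaCl in the final injection, keeping Tris, sucrose, pH and aluminum unchanged. Compare IgG across antigen doses, including a limiting one. Hold off on the license until you know the emulsion's margin over that arm.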